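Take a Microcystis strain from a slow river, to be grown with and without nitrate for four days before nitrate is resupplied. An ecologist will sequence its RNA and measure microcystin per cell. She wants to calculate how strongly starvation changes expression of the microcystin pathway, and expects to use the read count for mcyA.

For gene g on day t, an unstranded, normalized count is approximately C(g,t) = k(g) × [M(g,t) + A(g,t)], where M is mRNA, A is antisense RNA and k reflects length and detection efficiency.

Strand-specific sequencing separates out A. Dividing starved by same-day control counts then cancels k, leaving R(g,t) = M_starved(g,t)/M_control(g,t).

Nothing cancels the dependence on g. Using mcyA for the pathway assumes that all the genes share its ratio. Yet in one nitrogen-starved strain, measured ratios lie below one for some synthesis genes, are indistinguishable from one for others, and exceed one for several tailoring and transport genes, while microcystin per cell drops. A ratio near one for mcyA thus constrains only mcyA.

Nor does t cancel, because some genes lag behind the product during recovery.

This reasoning suggests a design, though it has not been tried against simpler ones. Sample three cultures per condition at the same hour daily, through starvation and resupply, collecting RNA, product per cell and a stress measure together. Calculate R for every gene and report each series with the product.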